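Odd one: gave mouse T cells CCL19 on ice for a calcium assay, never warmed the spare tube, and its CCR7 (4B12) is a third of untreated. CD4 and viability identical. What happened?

If the cells stayed cold through staining, the likeliest cause is bound CCL19 masking CCR7 from 4B12. Chemokine still binds on ice, but endocytosis essentially stops, so the receptor could be on the surface and simply harder to detect. Unchanged CD4 and viability argue against general damage. This masking may not occur in every setup, so confirm it on your own cells.

The catch is the staining step. 4B12 is commonly used at 37°C, and if you did that, or stained at room temperature, the tube was warmed after all. CCL19 internalizes CCR7 efficiently within minutes, and washing beforehand doesn't remove all the bound ligand. In that case, internalization and masking could both contribute.

One small experiment should separate them, with a matched untreated control for each condition:

- Repeat the CCL19 exposure on ice, with cold washes, a chilled centrifuge and an hour's staining on ice. The signal will be dimmer overall, but a persistent drop points to masking. If the drop disappears, warming was responsible.
- Lightly fix cells first, wash, then add CCL19 and stain. Fixed cells cannot internalize, so a drop here supports masking. No drop is less informative, since fixation may impair ligand binding.
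- After cold CCL19 exposure, strip surface ligand with ice-cold 0.2 M acetic acid in 0.5 M NaCl for 15 to 60 seconds, or glycine saline at about pH 3 for 30 to 60 seconds. Neutralize immediately with excess cold buffered medium, wash twice and stain cold alongside a mock-washed aliquot. Recovery means the receptor was still on the surface. Use the shortest wash that restores staining while preserving viability, CD4 and the untreated cells' CCR7 signal.

Include a tube given CCL19 for 30 minutes at 37°C as your internalization control, which should recover much less after stripping.

For routine work, measure CCR7 on an aliquot taken before adding chemokine. If you need it afterwards, or are comparing tissues that may differ in CCL19, stain paired aliquots with and without the acid strip once validated. CCL19-Fc staining won't get around the problem, because it competes for the same occupied site.

If the cells for the calcium assay also received CCL19 on ice, they may have begun signalling and desensitizing as they warmed. Next time, warm them first, record 30 to 60 seconds of baseline, and add the chemokine during acquisition.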